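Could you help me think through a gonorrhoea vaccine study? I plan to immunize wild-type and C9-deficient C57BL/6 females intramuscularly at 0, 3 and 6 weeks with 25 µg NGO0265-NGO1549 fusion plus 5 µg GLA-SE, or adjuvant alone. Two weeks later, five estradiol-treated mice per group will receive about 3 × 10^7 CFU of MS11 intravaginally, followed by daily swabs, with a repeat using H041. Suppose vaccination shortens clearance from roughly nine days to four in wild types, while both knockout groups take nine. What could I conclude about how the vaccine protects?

The useful feature of a C9 knockout is that it removes the final component of the membrane attack complex while leaving C3 opsonization and C5a-driven neutrophil recruitment intact. Your adjuvant-only groups both clear in about nine days, so the knockout has not simply made the infection harder to clear. It has removed the benefit of vaccination.

One alternative is that the knockouts respond poorly to immunization. They would need a large antibody deficit to lose all protection, and that is unlikely because complement helps B cells mainly through C3 fragments. Comparing serum and vaginal antibody titres between genotypes would settle it.

The other question is whether this host and organism suit the method. Knockout experiments rely on the animal's complement handling the bacterium much as the natural host's would. C57BL/6 mice have an intact terminal pathway, and gonococci have an outer membrane that it can attack, so the comparison is meaningful. However, gonococci protect themselves by binding human factor H and C4b-binding protein, and bind the mouse versions poorly. Killing may therefore be easier in your mice than in people. That could matter for human efficacy, but it applies to both genotypes and cannot explain the difference between them.

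You could conclude that accelerated clearance in this model requires C9, most likely because vaccine-induced antibodies activate complement and kill gonococci through the membrane attack complex. Opsonophagocytosis, adhesion blocking and T cell responses would be insufficient on their own to give measurable protection, though they might still contribute. The same result with H041 would extend that conclusion to a second strain. Passive transfer of immune serum into both genotypes would confirm the antibody link, while bactericidal assays with human complement, or challenge of mice expressing both human regulators, would test how well it translates.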